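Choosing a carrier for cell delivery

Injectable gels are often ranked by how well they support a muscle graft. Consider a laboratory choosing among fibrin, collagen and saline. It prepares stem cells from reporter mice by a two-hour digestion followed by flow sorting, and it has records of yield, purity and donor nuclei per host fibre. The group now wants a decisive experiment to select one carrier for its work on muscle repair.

Prepare every group's cells with p38 and JNK inhibited from dissection through sorting, and limit digestion to about 40 minutes. Use SB202190 at 10 µM together with SP600125 at 2.5 µM, diluted tenfold for harvesting and washing. Halfway through digestion, transfer the supernatant to inhibitor-containing buffer on ice and renew the enzymes on the settled tissue.

Dissociation activates both kinases, pushing stem cells towards premature activation and death before they meet any gel. Sharing one conventional preparation among the carriers equalises that damage, but the ranking then describes how they support already weakened cells.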